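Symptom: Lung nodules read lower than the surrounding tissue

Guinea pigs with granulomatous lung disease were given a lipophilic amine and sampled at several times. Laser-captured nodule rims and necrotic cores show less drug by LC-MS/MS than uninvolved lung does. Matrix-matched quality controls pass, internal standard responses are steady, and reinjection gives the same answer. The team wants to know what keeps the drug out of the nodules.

First establish whether the difference is real. Microdissection can recover a much smaller share of drug from one tissue than another, shifting ratios severalfold or reversing them. Passing controls do not exclude this, because spiked drug was never sectioned, left under the microscope or bound within the tissue. Steps 1, 3 and 5 matter most.

1. Obtain tissue from the same animals and sampling times. Prepare conventional homogenates of every type you can dissect by hand, removing adherent lung from cellular nodules.
2. Measure stability in each matrix under your actual handling conditions, and shorten exposure to room temperature. Faster work alone may not close the gap.
3. Compute f = microdissected concentration / homogenate concentration for every animal and tissue. Use each tissue's geometric mean and confidence interval.
4. For a time course, estimate f by jointly fitting both preparations to dC/dt = k × (R × Cplasma − C). Here C is tissue concentration, k is the equilibration rate constant, and R is the tissue-to-plasma coefficient. Homogenates correspond to C and microdissected samples to f × C.
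5. Divide each microdissected result by the appropriate f. The rim-to-lung ratio becomes the raw ratio × f(lung) / f(nodule). Include the error in both factors.
6. Assign cores the factor of the closest tissue, usually cellular nodule. Declare this assumption and see whether other reasonable values alter the conclusion.
7. Graph both preparations by tissue and time, with and without adjustment. A persistent pattern of mismatch suggests that a constant factor is inadequate. Identify all adjusted values in the report.

If the preparations already agree, no adjustment is needed. If both tissues are equally under-measured, their ratio survives. Homogenates are an imperfect benchmark, since a whole nodule differs anatomically from its rim. Experience across compounds is limited and the mechanism is unsettled, so determine your own factors.

If you have neither spare tissue nor equivalent recovery evidence, say that drug is present in all three regions at unresolved relative levels, and postpone any explanation involving a barrier.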